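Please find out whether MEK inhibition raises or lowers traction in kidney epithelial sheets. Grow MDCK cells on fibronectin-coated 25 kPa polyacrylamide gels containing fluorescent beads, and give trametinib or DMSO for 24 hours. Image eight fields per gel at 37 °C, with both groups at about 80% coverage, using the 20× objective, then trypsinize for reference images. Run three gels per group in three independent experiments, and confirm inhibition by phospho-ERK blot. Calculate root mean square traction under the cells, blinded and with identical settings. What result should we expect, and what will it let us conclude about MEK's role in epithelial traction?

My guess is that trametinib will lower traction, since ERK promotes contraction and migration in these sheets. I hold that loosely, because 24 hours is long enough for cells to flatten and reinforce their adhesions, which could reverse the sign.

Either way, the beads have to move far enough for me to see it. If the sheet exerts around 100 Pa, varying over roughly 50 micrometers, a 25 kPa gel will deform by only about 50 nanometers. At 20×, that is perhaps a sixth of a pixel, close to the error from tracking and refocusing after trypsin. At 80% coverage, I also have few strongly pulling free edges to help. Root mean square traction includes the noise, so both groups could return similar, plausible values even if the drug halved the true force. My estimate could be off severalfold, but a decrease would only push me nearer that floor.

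I can measure that floor by carrying a blank gel through the same procedure. Free edges raise a separate question, though: how stable is my control as the last gaps close? Whether a drug raises or lowers traction depends on that baseline as much as on the treated cells.

Experiments have suggested something that first principles would not give. Vehicle traction can fall severalfold between 80% coverage and closure, while traction under MEK inhibition stays between those two levels. This rests on slender evidence, with no established mechanism, but it means the sign could reverse despite perfect matching.

I will keep the 25 kPa gels and include four conditions in every experiment: DMSO and trametinib, each at 80% and at complete confluence, seeded to be ready together. I will calculate the treated-to-control ratio separately for each state and estimate how much it changes. My cautious expectation is lower traction in open sheets and higher traction in closed ones, and each conclusion will name its coverage.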